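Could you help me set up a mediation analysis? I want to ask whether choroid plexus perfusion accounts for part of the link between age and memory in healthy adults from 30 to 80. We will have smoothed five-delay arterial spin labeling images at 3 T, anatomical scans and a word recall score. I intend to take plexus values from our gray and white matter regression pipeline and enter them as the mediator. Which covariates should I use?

Sex and education are sensible covariates, but the mediator needs attention first. Your pipeline credits signal in the surrounding cerebrospinal fluid (CSF) to the plexus. Giving CSF its own term shifts plexus estimates by about 30% on average, and values beside ventricles fall. Since ventricles enlarge with age, that choice could affect your age relationship.

Resample the gray matter, white matter and CSF fractions (p) onto the perfusion grid. For every delay, fit the difference signal as ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF, using least squares in 5 × 5 in-plane neighborhoods. Calculate the mediator from the gray matter signal, mGM. Don't add mCSF as an exchange mediator: it peaks far ahead of real CSF signal, probably because it picks up arterial signal.

Then rerun the mediation with two-tissue values. Disagreement won't tell you which is right, and agreement leaves room for errors common to both. If your conclusion survives, publish the three-compartment version. Otherwise keep the term, inspect the segmentation, blur the tissue maps to match the images, and publish both.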